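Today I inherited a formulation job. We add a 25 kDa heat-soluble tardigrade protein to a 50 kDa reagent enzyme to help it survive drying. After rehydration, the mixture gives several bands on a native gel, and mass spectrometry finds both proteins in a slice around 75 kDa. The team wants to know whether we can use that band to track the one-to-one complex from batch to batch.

What else could sit there? This protectant is disordered, so its own oligomers might overlap free enzyme, with the bound form running much higher than arithmetic predicts. I therefore need reference lanes beside the formulation: a dilution series of each ingredient, and reconstituted complex of confirmed composition. Their measured positions, backed by a pull-down, will tell me which band to track. A membrane enzyme would also need matched detergent and lipid, or a spiked sample, before I excluded candidates. Published experience is inconsistent, so I'll test whether either effect occurs here.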